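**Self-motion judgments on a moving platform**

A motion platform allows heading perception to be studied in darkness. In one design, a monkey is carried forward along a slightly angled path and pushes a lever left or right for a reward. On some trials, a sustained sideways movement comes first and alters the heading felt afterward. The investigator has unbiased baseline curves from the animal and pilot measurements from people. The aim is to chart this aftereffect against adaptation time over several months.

Although the platform records its true heading precisely, that heading is a poor basis for reward. The preceding movement both shifts sensation and signals which correction would pay, so the monkey can learn to hide its aftereffect. Withholding reward near straight ahead leaves the same incentive at larger angles, where errors remain asymmetric.

Treat each adapting direction and duration as a context c, and proceed as follows.

1. Intermix unadapted trials, allowing enough recovery time for them to be truly neutral.
2. Fit Pr(right) = λ + (1 − 2λ)Φ((x − P_c − D)/S_c), with heading x, lapse rate λ, cumulative normal Φ and noise S_c. Share the lever bias D across contexts, and fix the perceptual shift P_c at zero for unadapted trials.
3. Seed priors and boundaries from the pilot data, revising them between sessions.
4. Once each condition has occurred, update after every response. Reward rightward pushes for headings beyond the posterior mean of P_c and leftward pushes otherwise, ignoring D.

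Direct support for this application is lacking. Because platform trials are slow, simulate learning agents to verify that estimates settle within one session.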